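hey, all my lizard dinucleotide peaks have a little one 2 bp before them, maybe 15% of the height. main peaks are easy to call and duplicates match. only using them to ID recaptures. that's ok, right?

Yes, that's fine. It's ordinary stutter, caused by the polymerase slipping one repeat during PCR, and 15% is modest for a dinucleotide. With clear main peaks and matching duplicates, there's no reason to change your PCR.

For recapture IDs, three habits are useful:

1. Watch for heterozygotes with alleles 2 bp apart. The shorter allele sits on the longer one's stutter, so it's usually the taller of the two. Rerun anything well above that locus's usual stutter but too small to call confidently.

2. Check that your panel can separate relatives. GenAlEx gives the probability of identity for siblings, and below about 0.01 across all loci is a common target.

3. Recheck samples that match at all but one or two loci before counting them as different lizards, since one miscall can turn a recapture into a new animal.

Put the same known lizard on every plate to keep sizes comparable between seasons, and carry on calling the main peaks.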